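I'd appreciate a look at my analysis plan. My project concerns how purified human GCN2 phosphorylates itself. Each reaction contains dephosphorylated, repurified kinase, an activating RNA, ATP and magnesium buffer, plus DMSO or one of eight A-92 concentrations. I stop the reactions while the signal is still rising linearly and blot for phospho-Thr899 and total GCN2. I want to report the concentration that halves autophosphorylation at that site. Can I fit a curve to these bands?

You can fit them as planned. Thr899 becomes a doubtful guide when it stands in for eIF2α phosphorylation in cells, where A-92 may block the substrate response at doses that spare autophosphorylation. Labs disagree on that point, so test it with a phospho-eIF2α titration if you later work in cultures. Your reactions contain purified kinase, and self-phosphorylation is the quantity you want, so the band measures your endpoint directly.

1. Confirm that both antibody signals lie within the linear range of detection.

2. Divide phospho-Thr899 by total GCN2 for each reaction.

3. Subtract the ratio from a reaction without ATP to account for any phosphate left on the starting protein.

4. Express each corrected value as a percentage of the corrected DMSO control.

5. Fit a dose-response curve against log concentration and read off where the signal falls to half. Extend the series if it does not bracket that point.

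6. Repeat independently, and report the value as the IC50 for Thr899 autophosphorylation, along with the ATP concentration, enzyme concentration and reaction time.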